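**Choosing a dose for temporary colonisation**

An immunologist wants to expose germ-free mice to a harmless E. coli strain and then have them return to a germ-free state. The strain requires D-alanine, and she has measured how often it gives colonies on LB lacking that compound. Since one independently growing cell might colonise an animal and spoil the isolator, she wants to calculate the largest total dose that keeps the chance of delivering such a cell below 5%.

For a total dose D and escape frequency f, the chance of delivering at least one escapee is about 1 − exp(−Df). The dose should therefore stay below 0.05/f.

Everything depends on f, and LB can underestimate it roughly tenfold, probably because escapees with defective walls rupture before forming colonies. An error that large turns a planned 5% risk into about 40%. The gap is known for only a few strains, so it must be measured.

Divide washed, independent cultures between LB and a protective agar containing 37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate. Include plates with 200 µg/mL D-alanine to count viable cells. Once colony numbers are stable, verify escapees on the medium that recovered them and calculate their frequency per viable cell. Set the dose from the upper confidence limit of the higher frequency.

If that dose is too small, add a diaminopimelate requirement and measure again. Check clearance separately by culturing faeces, since neither plate reproduces the gut.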